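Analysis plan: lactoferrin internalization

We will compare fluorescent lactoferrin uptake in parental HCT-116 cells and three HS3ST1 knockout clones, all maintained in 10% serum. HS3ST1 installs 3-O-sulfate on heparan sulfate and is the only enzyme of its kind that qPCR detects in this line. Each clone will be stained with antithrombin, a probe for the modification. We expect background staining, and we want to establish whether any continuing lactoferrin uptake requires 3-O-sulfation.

Interpretation will rest on direct measurement by liquid chromatography-tandem mass spectrometry. In HCT-116 cells, HS3ST1 knockout removes antithrombin staining while leaving most of the measured 3-O-sulfated heparan sulfate. Staining will therefore document only the loss of antithrombin-binding surface sites.

The parental line, each clone and a medium-only blank will be processed alike.

1. We will digest about four million cells with pronase E, at 10 mg per g protein, for 24 hours at 55 °C, then heat for 10 minutes at 100 °C and centrifuge.
2. The supernatant will receive a recovery standard before DEAE anion exchange and desalting.
3. We will add carbon-13-labeled standards for several 3-O-sulfated structures, because the conclusion can cover only structures in this panel.
4. Digestion will use 1.25 μL heparinase I and 2.5 μL heparinase II, each at 1.2 U/ml, in 100 μL for 5 hours at 37 °C.
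5. After adding carbon-13-labeled disaccharide standards and labeling with 2-aminoacridone, we will quantify disaccharides and 3-O-sulfated tetrasaccharides against their standards.

The blank will be read first. A positive blank will prompt us to trace the source and repeat, with washed or serum-free cells as the first remedy to try. If the blank is clean and the clones retain structures, we will claim loss only of those that decreased. If structures appear solely in parental cells and recovery is good, we will report depletion of the measured panel.

Any fall in uptake will be tested by transfecting knockout cells with active HS3ST1, inactive HS3ST1 or a mock preparation. Restoration by active enzyme alone will show that its products contribute, regardless of leftover 3-O-sulfate.

It remains undetermined whether the leftover material reaches the surface or carries ligands inward. Continuing uptake, whether partial or complete, will accordingly be reported as uptake that persists without HS3ST1 products.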